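When part of a model is decided without testing, its faults are passed to the parameters being estimated.

A protein's heat capacity of unfolding is obtained from how its stability curves with temperature. For E. coli RNase H, apparent stability levels off in the cold, for unknown reasons. Insisting on the standard equation across that range flattens the fitted curve and lowers the estimate.

In another assay, two nucleotides compete for the protein KRas. Some of the protein probably becomes able to bind only slowly. A model lacking that step assigns the resulting slow signal to the competitor, which should exaggerate how fast it binds.

The chemistry differs, but both fits distort a number to accommodate a prescribed form.

Exercise.

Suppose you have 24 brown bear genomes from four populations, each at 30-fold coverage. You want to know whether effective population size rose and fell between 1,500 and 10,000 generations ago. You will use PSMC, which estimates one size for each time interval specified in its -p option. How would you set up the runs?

Solution. The intervals are prescribed, like the stability equation and the reaction scheme, and the sizes must accommodate them. In PSMC the error can appear as one hugely inflated recent interval, imitating the very rise and fall being sought.

There is no single missing step to add, though. Splitting the first interval abolishes a false peak in some genomes and generates one in others of the same species. Wide intervals probably conceal real change, while narrow ones contain too few informative events.

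Run every bear with "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", otherwise identically. Never omit the first, because agreement between the split patterns cannot clear splitting itself. Score recent spikes by dividing an interval's size by that of its higher neighbour. No cutoff is validated, so choose for each bear the pattern whose worst spike is smallest, and report the rule, the choices and the alternative curves.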